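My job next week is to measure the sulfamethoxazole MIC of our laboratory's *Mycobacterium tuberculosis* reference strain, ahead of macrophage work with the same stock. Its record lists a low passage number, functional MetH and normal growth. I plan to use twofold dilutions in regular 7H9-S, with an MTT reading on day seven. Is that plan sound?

An MIC can mislead when the broth omits a nutrient that affects the drug's target pathway. Mine omits vitamin B12, which makes *M. tuberculosis* much more susceptible to sulfamethoxazole when the methionine synthase MetH is defective. With a defective or uncharacterized strain, I would compare plain broth, B12, and B12 plus methionine, alongside an intact control, to avoid missing activity in macrophages.

This stock has functional MetH, however, so the defect that the sensitization requires is absent. I will run the plate in regular 7H9-S as planned.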